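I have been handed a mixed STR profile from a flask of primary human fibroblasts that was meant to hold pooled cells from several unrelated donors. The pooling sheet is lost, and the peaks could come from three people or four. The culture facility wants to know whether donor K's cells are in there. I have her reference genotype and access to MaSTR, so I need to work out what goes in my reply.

If K is present, she is the same component at every locus. So I need to multiply her locus likelihood ratios within each contributor position, then average those products. That is MaSTR's Overall LR, despite its "sub-sub-source" label. I'll confirm our version's definition and quote it for both counts.

The "sub-source" Simple LR tempts me, but it loses track of position and runs higher. If four is one too many, I should expect it to exceed 1 even without her. Evidence on this is limited, so I'll also overcount a known pool and check that absent donors' Overall LRs stay below or near 1.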